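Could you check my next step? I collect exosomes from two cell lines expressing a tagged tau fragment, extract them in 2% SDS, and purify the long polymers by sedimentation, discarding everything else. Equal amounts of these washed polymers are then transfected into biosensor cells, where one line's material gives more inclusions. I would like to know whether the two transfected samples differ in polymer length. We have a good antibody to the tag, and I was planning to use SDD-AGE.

Your plan fits these samples. I would be concerned if you were adding whole exosomes to the cells, because their cargo can include small or detergent-sensitive oligomers that SDD-AGE misses. Comparing those calls for mild cross-linking before lysis. Your cells, however, receive only long polymers that have already survived SDS extraction, so the gel will examine the same population whose activity you measured.

Take aliquots of the material you transfect, and match them for tau by blotting fully denatured portions. Incubate the analytical aliquots in your usual SDS loading buffer at room temperature, without boiling. Run them in neighboring lanes of a 1.5% agarose gel containing 0.1% SDS, with soluble tau fragment as a monomer reference. Transfer, probe for the tag, and compare the lane profiles at an unsaturated exposure. A distribution lying nearer the wells indicates longer polymers.

Repeat this with independent extractions, resuspending every pellet identically, since rough handling can break fibrils. Describe the outcome as the relative size of the purified SDS-resistant polymers. You have no need for a cross-linking step.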